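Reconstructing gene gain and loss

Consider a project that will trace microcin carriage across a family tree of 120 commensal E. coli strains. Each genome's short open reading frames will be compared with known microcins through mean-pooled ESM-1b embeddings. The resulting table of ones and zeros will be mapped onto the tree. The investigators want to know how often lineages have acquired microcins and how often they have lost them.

Every inferred loss depends on a zero being right. A carrier missed within a clade of carriers looks like an evolutionary event, and ranking by cosine distance can create such errors. It can place a real microcin below the top five regardless of which other microcin is used to look for it.

Build the table with Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance, √Σ(qᵢ − xᵢ)², where q and x are the unnormalized query and candidate vectors. Include reading frames of 30–150 residues from all six frames, use several queries and take the smallest distances first. Before entering a one, look for a double-glycine-type leader and a neighboring exporter, because many close hits lack microcin features.

These distances still miss roughly one target in ten, so a lone zero among carriers deserves direct inspection of the locus. Performance also differs between laboratories. Check yours by ranking known microcins within their complete genomes under both distances and cosine, with self-matches removed. If all three fail, code the undetected strains as unknown and examine the extraction and embeddings. If your chosen distance reliably returns the known genes in the top five, complete the table and fit the gain and loss model.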